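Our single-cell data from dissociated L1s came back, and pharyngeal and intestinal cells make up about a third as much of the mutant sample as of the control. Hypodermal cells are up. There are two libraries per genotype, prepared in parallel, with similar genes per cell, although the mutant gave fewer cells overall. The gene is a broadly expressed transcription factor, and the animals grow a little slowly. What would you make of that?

My best bet is a difference in cell recovery. Pharyngeal and intestinal cells are hard to recover intact, and the lower mutant yield fits less complete dissociation. Hypodermis could rise simply because proportions must sum to one. Parallel preps and similar genes per cell don't exclude this.

- L1s of different strains can need severalfold different pronase times, even with no known cuticle defect. If the mutant digests more slowly, you should see more intact larvae and pharynxes in the leftover debris. Try a pronase time course on both strains, checking a drop every few minutes, and stop each prep at the same degree of dissociation. If the mutant resists, use single nuclei from frozen larvae.
- The slower mutants may be at a different stage, which changes both dissociation and hypodermal cell numbers. Check moulting-cycle genes, and match by seam cell divisions next time.
- The cells may be present but misassigned or filtered out because their expression has changed. Look for mutant-only clusters, and for pha-4, myo-2, elt-2 and ges-1 among discarded barcodes.
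- Real cell loss is least likely, since larvae missing two thirds of their pharynx and gut would hardly just grow slowly.

The quickest decisive test is to count nuclei in about 20 intact, newly hatched L1s per genotype, using DAPI or nuclear elt-2 and pha-4 reporters. Expect 20 intestinal nuclei, and compare the pharynx with your control. If the counts match, drop the cell-loss interpretation and compare expression within cell types by pseudobulk, treating the results as provisional with only two libraries each.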